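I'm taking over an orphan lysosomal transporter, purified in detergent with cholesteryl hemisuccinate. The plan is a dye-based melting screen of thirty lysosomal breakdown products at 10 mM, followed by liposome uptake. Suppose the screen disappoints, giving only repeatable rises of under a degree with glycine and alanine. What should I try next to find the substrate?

I'd be tempted to chase the best of a weak field. But a ranking made on one protein has winners even when its true partner is absent, and these may simply be compounds that steady many proteins. I could lose months optimising uptake of the wrong molecules.

Mitochondrial carriers in detergent can gain about 0.5 to 1°C from 10 mM glycine or alanine nonspecifically, for reasons unknown. Mine is from another family, so I can only suspect the same. Repeatability, chemical kinship and twenty-eight blanks wouldn't decide it.

My next experiment would put both amino acids, at 10 and 50 mM, on my protein and several relatives with known, unrelated substrates. I'd match conditions and subtract each one's own baseline. If mine clearly stands out, I'll make liposomes. If all rise alike, I'll record no convincing candidate and widen the library.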